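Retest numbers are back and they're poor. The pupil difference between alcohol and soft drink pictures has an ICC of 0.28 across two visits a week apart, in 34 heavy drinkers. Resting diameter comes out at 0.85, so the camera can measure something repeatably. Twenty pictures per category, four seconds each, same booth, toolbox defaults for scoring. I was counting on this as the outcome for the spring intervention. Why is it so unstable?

Most likely it is because you are subtracting two noisy, highly correlated responses. That cancels most of the stable variation between people and keeps the noise from both, and twenty trials each is few for such a small effect. Resting diameter varies by millimetres between people, so it repeats much more easily. With 34 participants, your ICC is also imprecise, with an interval of roughly zero to 0.55.

The quickest test is split-half reliability of the difference within each visit, averaged over many random splits and Spearman-Brown corrected. Low values point to the first two causes below, and good values to the last two.

- There may be too few usable trials. Check how many survive cleaning, and aim for 40 to 60 per category. Doubling would only lift 0.28 to about 0.44, so expect to need other changes too.
- Default scoring may mostly capture the light reflex. Try the mean from two to four seconds minus a 500 ms baseline, with blinks interpolated. Next time, match picture luminance and use six-second presentations with at least four seconds between them.
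- The pictures may have lost their impact. Look for a smaller mean effect at visit two, and use matched, counterbalanced sets if so.
- Cue reactivity may really vary from week to week. Standardise time of day and time since drinking, nicotine and caffeine, and record breath alcohol and craving.

I'd rescore first, then fix the pipeline and repeat the retest with the improved task before spring, since settings chosen on these data will flatter the ICC.

A low ICC doesn't by itself rule out detecting a group treatment effect. If the mean alcohol effect is clear at both visits, power the trial from your observed variance, adjust for baseline, and consider averaging two sessions per time point. If that effect is weak or the sample becomes unaffordable, make consumption or a validated craving measure primary and keep the pupil secondary.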